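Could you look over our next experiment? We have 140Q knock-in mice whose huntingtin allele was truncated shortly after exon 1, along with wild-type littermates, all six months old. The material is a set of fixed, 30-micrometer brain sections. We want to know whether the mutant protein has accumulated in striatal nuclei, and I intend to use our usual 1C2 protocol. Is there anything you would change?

Go ahead with 1C2. Its tendency to miss endogenous exon 1-sized huntingtin concerns direct western blots, for which I would suggest mEM48, nitrocellulose and a repeat-matched exon 1 control. You are staining sections, where 1C2 does detect nuclear huntingtin.

Keep your normal antigen retrieval, process both genotypes together, and include a section without primary antibody. Then count labeled nuclei in matched striatal fields, blind to genotype. Results with these antibodies vary between laboratories, so confirm that a known positive section stains and wild-type nuclei stay clear before processing the full set.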